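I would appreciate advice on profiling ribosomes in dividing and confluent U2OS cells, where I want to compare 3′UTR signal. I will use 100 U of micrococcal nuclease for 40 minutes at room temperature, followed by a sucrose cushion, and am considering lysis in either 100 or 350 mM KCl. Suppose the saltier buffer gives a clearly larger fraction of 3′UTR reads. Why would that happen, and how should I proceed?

That is the known behavior of U2OS lysates under your digestion conditions. At 350 mM, the 3′UTR fraction can climb to between a fifth and a quarter of mRNA reads, and it declines with more nuclease and time. The fragments purify with ribosomes. The reason is unsettled: high salt might preserve them by softening the digestion, and they might be weakly shielded by ribosomes or merely RNA that was not fully cut. Do not describe them as translation or occupancy from their abundance.

Labs have not all seen the same thing, so confirm it at your bench. Split a culture before lysis. Run your planned digestion at each salt, and add a 350 mM sample given 600 U for 2.5 hours. Isolate ribosomes identically and sequence duplicates. A decrease beyond the gap between duplicates tells you which variable to use, though not why it works. If all agree, change the dose range, and retain your normal protocol if they agree again.

Unless you want to trace these fragments' origin, choose 100 mM or the heavier digestion, and give dividing and confluent cells exactly the same salt, detergent and nuclease treatment.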